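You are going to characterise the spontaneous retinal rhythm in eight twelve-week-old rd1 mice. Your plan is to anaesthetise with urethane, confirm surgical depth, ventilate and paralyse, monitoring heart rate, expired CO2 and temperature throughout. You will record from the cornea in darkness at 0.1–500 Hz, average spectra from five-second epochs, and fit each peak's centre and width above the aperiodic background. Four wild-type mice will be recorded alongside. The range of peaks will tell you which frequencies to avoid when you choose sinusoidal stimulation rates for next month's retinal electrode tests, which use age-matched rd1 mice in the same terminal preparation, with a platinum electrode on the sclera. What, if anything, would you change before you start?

Start with what the measurement is for. You want to know which frequencies will already be occupied when you stimulate next month, in mice of the same age and strain under the same preparation. Urethane may shift the rhythm from its waking value, but the anaesthetised value is the one you need. Likewise, moving from cornea to sclera should change the size of the signal much more than its frequency.

Now consider the analysis. Five-second epochs give a resolution of about 0.2 Hz, ample for a rhythm expected at several to fifteen hertz, and your passband includes its harmonics. Averaging spectra preserves oscillations whose phase wanders. Frequency drift will broaden the peak, but that width is useful when choosing a band to avoid. Eight mice should give a workable range.

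Next, ask what else could make a peak. Paralysis removes eye movements and most muscle activity, the ventilator runs at a known rate, and mains interference is narrow and recognisable. Your temperature and CO2 monitoring should reveal physiological drift.

The heartbeat deserves more thought, because 600 beats per minute is 10 Hz, just where the retinal rhythm might lie. However, you already measure heart rate, so you can see whether a peak sits on it and follows it. The wild-type mice provide a second comparison, since they should share the cardiac and ventilator artefacts but lack the degenerative rhythm. Even a cardiac peak would mark a poor frequency for stimulation, although you would not want to call it retinal.

Finally, the rhythm could be faint at the cornea, because patches of retina oscillating out of phase partly cancel. That is a risk to interpreting a flat spectrum, which would not prove a quiet retina, but it gives no reason to redesign before recording.

I would start as planned. When you analyse each mouse, compare its peaks with the heart and ventilator rates from the same epochs, then choose stimulation rates clear of the full peak widths and their harmonics. I am fairly confident the design suits your purpose, though less sure how large the corneal signal will be.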